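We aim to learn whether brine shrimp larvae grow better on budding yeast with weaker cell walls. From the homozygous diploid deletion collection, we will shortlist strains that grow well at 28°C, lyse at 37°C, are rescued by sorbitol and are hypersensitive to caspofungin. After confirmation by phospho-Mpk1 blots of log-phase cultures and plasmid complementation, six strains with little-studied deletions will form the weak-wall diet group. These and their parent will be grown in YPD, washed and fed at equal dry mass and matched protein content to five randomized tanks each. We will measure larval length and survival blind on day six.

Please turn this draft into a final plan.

My main concern is whether the yeast will have weak walls when the larvae eat them. Lysis at 37°C and caspofungin sensitivity show that a wall fails under stress, while phospho-Mpk1 shows that the cell is responding to trouble. That response can add chitin and cross-linking, so a mutant growing happily at 28°C might be as hard to digest as its parent. Complementation ties the phenotype to the deletion but does not settle this.

The unspecified harvest time adds to the risk. Your confirmation uses log-phase cells, whereas the easy way to obtain enough feed is to grow dense cultures. As glucose runs out, budding slows and walls thicken and resist enzymes. Defects that matter during rapid wall construction could largely disappear, leaving a negative result that never tested your hypothesis. I cannot tell how many strains would behave this way, but your screen does not exclude it.

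I am less worried about unequal nutrition, since matching dry mass and protein removes the most obvious differences, and six independent deletions make a single gene's side effect less persuasive as an explanation. Bursting in the tanks also seems unlikely, because salt water provides osmotic support. Randomization and blind measurement are sound, with strains serving as the replicates for any general claim about walls.

For the final plan, I would harvest all feed at 28°C in mid-log phase, at one fixed optical density, increasing culture volume to obtain the required mass. I would also admit strains to the weak-wall group only if washed cells, prepared exactly as feed and held for an hour in tank water, lyse reproducibly faster than the parent in a Zymolyase assay. Replace any that fail from the shortlist, then run the five tanks per strain and the day-six measurements as drafted.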